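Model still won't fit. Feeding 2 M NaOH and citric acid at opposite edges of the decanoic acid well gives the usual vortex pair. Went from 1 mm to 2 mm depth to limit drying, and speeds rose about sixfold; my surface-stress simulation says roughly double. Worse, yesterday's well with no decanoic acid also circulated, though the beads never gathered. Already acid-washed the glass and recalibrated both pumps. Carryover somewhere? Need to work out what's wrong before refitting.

Your model is probably missing buoyancy. At about 1.08 g/mL, 2 M NaOH sinks and spreads along the floor, and concentrated citric acid does likewise. For a given gradient, buoyant speed scales roughly with depth cubed and surface-driven speed with depth, so doubling gives eightfold versus twofold. Sixfold suggests both, with buoyancy dominating at 2 mm. It also explains the blank circulating: the feeds alone can drive a vortex pair, while bead gathering apparently needs the decanoic acid. Score circulation and gathering separately in every run.

- Test it in a well without decanoic acid by replacing the feeds with NaCl solutions of the same densities (about 2 M for the NaOH). Similar circulation implicates density. Dye one feed and look from the side for a current along the floor.
- If salt gives much less flow, neutralisation heat is the next candidate. Compare each real feed alone with both together.
- Carryover is least likely, as it wouldn't explain the depth scaling. A blank with new tubing and fresh beads would settle it.

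To reduce buoyancy, return to 1 mm and control drying with a humidified lid. Feeds this concentrated can still drive the vortices at that depth, so run a blank there too before fitting any speeds to surface stress. You can also dilute the feeds or match the densities of both feeds and the bath, though both alter the chemistry or surface behaviour.

If you need 2 mm, or the 1 mm blank still circulates, add concentration-dependent density to a depth-resolved model. Fit the blanks first, then the surface stress, using beads tracked at a known height, since the flow reverses with depth.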